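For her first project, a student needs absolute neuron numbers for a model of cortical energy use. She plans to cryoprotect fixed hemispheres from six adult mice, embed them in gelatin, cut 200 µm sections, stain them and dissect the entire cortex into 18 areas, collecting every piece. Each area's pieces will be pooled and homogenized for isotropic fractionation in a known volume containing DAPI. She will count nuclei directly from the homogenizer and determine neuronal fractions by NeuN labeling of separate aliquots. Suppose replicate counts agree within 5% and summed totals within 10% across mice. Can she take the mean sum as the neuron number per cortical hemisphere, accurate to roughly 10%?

The agreement she sees would establish precision. Replicate counts share a homogenate and all six mice share a procedure, so a consistent loss of a quarter of the nuclei would leave both figures looking just as good. What matters is whether sectioned, embedded and stained tissue yields the same count as the intact cortex would.

Several possible losses are small. Collecting every piece removes sampling error, and misplaced borders between areas cancel in the sum. Counting directly from the homogenizer avoids losses during centrifugation, while washing the NeuN aliquots matters only if it changes the neuronal fraction. Shrinkage does not alter a total count. The knife does cut nuclei, but with diameters near 10 µm in 200 µm sections, only about 5% are hit, which alone would fit within her tolerance.

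The remaining processing is harder to bound. Isotropic fractionation assumes that essentially every nucleus is released intact and evenly suspended. Here the tissue has been cryoprotected, embedded, cut and stained, then ground as 18 small samples. Residual gelatin can trap nuclei in fragments, small pieces can escape the pestle, and extra grinding to disperse them can destroy nuclei. Staining and prolonged handling may also weaken NeuN detection. These effects would mostly lower the neuron count, by a similar amount in every mouse, and would add to any loss from cutting. I cannot tell their size from the information given, and neither of her checks would detect them.

She should therefore not yet claim 10% accuracy, because there is a real risk of a reproducible undercount passing straight into her energy model. In about three of the mice, she should fractionate the opposite cortex without embedding, sectioning or staining, matching fixation and outer boundaries, and compare both total nuclei and neuronal fraction. Close agreement would support using her mean sum, while a consistent shortfall would mean taking the absolute number from the intact cortices.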